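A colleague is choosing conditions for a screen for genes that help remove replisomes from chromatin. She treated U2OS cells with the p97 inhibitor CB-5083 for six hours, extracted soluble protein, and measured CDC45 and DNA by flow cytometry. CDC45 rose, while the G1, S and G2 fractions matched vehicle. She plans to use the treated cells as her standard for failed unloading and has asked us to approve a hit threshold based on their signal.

Most people would first overlay the DNA histograms, as she did, and take the match as proof of normal cycling. But phase fractions reflect the relative time spent in each phase. Several hours of p97 inhibition appears to slow all phases together, so the histogram can hold its shape while cells barely move. Stalled forks retain CDC45 too, and her threshold could therefore rest partly on unfinished replication.

Before approval, she should test whether the cells advance.

1. Label parallel dishes with 10 µM EdU for 20–30 minutes before any drug is added, and harvest one as time zero.
2. Wash out the EdU and add inhibitor or vehicle.
3. Harvest at three hours, at six hours, and when a pilot shows that vehicle cells finish S phase.
4. Stain for EdU, DNA and phospho-histone H3.
5. For undivided EdU-positive cells, calculate position = (mean DNA signal − G1 peak)/(G2 peak − G1 peak). Compare its rise from about 0.5 towards 1 between conditions, along with the fractions of labelled cells reaching 4N or returning to G1.
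6. Compare mitotic fractions, and give separate dishes a final EdU pulse to measure synthesis. Both are likely to fall with the drug.

The vehicle cohort must move for the comparison to count. If treated cells keep pace and synthesise DNA normally, their excess G2 CDC45 is a reasonable standard. If they lag, the signal may combine stalled and terminated replisomes, even within a narrow DNA gate.

In that event, she should base the threshold on LRR1 or UBXN7 depletion, after checking that EdU incorporation stays normal in her cells. Otherwise she risks setting the bar so high that the screen discards real unloading factors.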